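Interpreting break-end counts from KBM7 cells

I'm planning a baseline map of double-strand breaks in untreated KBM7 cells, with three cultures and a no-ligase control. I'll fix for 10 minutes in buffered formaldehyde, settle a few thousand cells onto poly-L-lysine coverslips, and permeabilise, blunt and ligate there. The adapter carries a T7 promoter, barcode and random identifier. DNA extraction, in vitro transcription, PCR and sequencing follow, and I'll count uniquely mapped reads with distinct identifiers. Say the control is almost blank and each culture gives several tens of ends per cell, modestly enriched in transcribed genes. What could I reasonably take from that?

Your blank control would show that the reads depend on ligation, but not when the ends arose, so it is worth asking whether processing made them. To dominate, it would need to create tens of double-stranded ends per nucleus. Ten minutes in buffered formaldehyde mainly crosslinks, without the prolonged exposure, acid or heat that fragments archival DNA. The main shearing comes during extraction, after tagging, and those new ends carry no adapter. Some processing background is possible, but I wouldn't expect it to explain most of the signal.

I'd give more weight to uneven contributions between cells. Replicating cells carry extra ends, and a few apoptotic nuclei could raise the average, so record viability and look at the nuclei on the coverslips. Tens of ends is nevertheless plausible for a proliferating leukaemia line, and far below what widespread fragmentation would give.

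You could reasonably take this as a reproducible baseline of ligatable DNA ends, consistent with endogenous breakage modestly favouring transcribed genes. Report it as detected ends per input cell, since one break can give two ends and capture is incomplete. The enrichment is an association, and doesn't by itself show that transcription causes the breaks.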